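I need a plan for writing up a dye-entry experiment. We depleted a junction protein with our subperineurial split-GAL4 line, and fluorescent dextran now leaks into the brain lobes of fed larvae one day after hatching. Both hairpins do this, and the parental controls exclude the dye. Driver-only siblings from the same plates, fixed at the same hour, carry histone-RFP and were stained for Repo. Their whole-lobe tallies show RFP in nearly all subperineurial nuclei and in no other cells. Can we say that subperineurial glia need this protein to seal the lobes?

Yes, that is the appropriate reading, provided the leak holds up when you quantify it.

Such an assignment goes wrong when a line is active in additional cell types at the age and location tested, because the defect could then come from any of them. Your sibling tallies already settle this. They cover entire lobes under the conditions of the assay, and expression is confined to the intended cells. There is no second population to exclude with GAL80 or another driver.

Proceed with the standard permeability analysis. Use images acquired with identical settings and the same interval after dye exposure. With genotypes hidden, measure mean fluorescence inside each lobe at a consistent depth, avoiding the bright surface, and subtract the background. Discard torn specimens by the same rule in every group. Then calculate one value per animal and compare each hairpin with its parental controls.

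Report that subperineurial glia require the protein for an intact barrier in the brain lobes at this age, and show the existing tallies beside the dye measurements.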